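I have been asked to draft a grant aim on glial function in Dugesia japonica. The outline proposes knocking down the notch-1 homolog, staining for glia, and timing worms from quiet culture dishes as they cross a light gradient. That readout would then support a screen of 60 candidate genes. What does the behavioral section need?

My concern is those quiet dishes. In asexual Schmidtea mediterranea, worms depleted of glia by Notch pathway RNAi find the dark almost as promptly as controls when rested. Twenty minutes of shaking under direct light leaves them late or stranded, with controls unaffected. The defect probably stems from the loss of glia. Dugesia may conceal a similar weakness at rest.

I will therefore write in a pilot. Once staining confirms depletion, we will record five minutes of baseline phototaxis in knockdowns and controls. Both groups will then spend 20 minutes at 75 rpm, 28 centimeters beneath an LED, with a check that the water is not heating. We will retest after a brief, fixed transfer, alongside unshaken worms that are also on their second run. If Dugesia controls struggle, I will soften the stimulus.

The readout will be how much more the knockdowns deteriorate than the controls, including animals that never finish. I will make the 60-gene screen conditional on this pilot revealing a deficit.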